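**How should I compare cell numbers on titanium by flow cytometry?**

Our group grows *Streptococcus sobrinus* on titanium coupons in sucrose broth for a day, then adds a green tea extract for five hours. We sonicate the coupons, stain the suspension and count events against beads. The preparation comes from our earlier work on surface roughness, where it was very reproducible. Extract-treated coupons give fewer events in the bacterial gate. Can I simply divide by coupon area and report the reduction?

**Best answer**

You can once you know that an event represents about the same number of cells in both groups. Your roughness work didn't test whether biofilms exposed to extract break apart.

In the related *S. mutans*, stressors including caffeine and xylitol can make established biofilms withstand sonication within four hours. The likely cause is an induced surface lectin that ties cells to matrix glucans. Whether your species and extract behave this way is an open question. If they do, a clump will register as one event or miss your gate, making the extract look better than it is.

You can find out as follows.

1. Prepare pilot coupons with and without extract, covering each dose you use. Give them 4, 8, 12 or 16 sonication cycles, each 10 seconds on and 10 seconds off, keeping them ice-cold.
2. Before any straining, photograph three or more fields from each suspension in transmitted light.
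3. Calculate aggregated fraction = area of objects larger than a pair / total cell area. Look at the pictures too, because area underrepresents thick clumps.
4. Identify the condition that is slowest to disperse, and give all coupons the shortest routine that works for it. This is the decisive step. Twelve cycles at full amplitude in a cup horn is a starting point for *S. mutans* on a 5 mm disk in 750 µl of buffered saline, but your coupons need their own setting.
5. Make sure all groups now have comparably little aggregation, and that control viability and staining have held up. Then rerun the cytometry.

Should you also want to know whether the extract changes cohesion, process another set with just enough sonication to disperse untreated coupons, and compare the leftover aggregates. Keep that measurement separate from your cell counts.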